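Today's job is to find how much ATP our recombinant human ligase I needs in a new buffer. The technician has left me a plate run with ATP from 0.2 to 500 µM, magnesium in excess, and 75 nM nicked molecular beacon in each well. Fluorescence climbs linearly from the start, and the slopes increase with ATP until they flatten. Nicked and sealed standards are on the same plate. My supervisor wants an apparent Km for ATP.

A wide titration with a beacon makes me pause over the top wells. When the beacon itself is raised to several hundred nanomolar, its fluorescence can lag behind ligation and make the rates look too low. In that situation I would crowd the series below the onset of the lag and check any decline on a gel before believing in inhibition.

What varies on this plate, however, is ATP. The beacon stays at 75 nM throughout, so the highest wells contain no more reporter than the lowest. The immediate linear rises agree with that reading. I have no reason to trim the series or arrange a gel control.

I will subtract the nicked calibration slope from the sealed one and divide each initial fluorescence slope by that difference. Then I will fit v = Vmax,app[ATP]/(Km,app + [ATP]) to all concentrations and look over the residuals as usual. I will report the estimate with its confidence interval, noting that it applies at 75 nM DNA in this buffer.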